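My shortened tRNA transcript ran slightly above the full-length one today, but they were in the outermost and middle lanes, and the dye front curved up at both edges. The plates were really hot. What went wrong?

Your gel overheated and smiled. The middle gets hotter and runs faster than the edges, so a shortened transcript in the outermost lane can lag behind a full-length one in the middle. This gives you no reason to doubt the transcript yet.

Rerun them in adjacent central lanes, with a mixture of the two alongside. Use constant power, turned down to keep the plates around 45 to 50 °C, and clamp on an aluminium plate to spread the heat. Make fresh TBE in case the last batch was too concentrated, flush the wells, and put loading buffer in the empty lanes.

If the shortened one still runs higher, add 30 to 40% formamide to the gel to remove residual structure, then check the template if that changes nothing.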